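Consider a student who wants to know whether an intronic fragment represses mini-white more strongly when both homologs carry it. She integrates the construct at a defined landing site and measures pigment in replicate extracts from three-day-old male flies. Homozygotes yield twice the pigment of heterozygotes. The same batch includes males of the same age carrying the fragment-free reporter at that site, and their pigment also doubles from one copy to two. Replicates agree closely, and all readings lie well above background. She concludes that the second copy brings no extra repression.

A doubling is misleading when the reporter by itself would have risen further. Mini-white does this at some landing sites, where homozygotes can be several times darker than copy number predicts. A test construct that merely doubles at such a site is showing pairing-sensitive silencing.

Here, however, the fragment-free reporter doubles at the same position under the same conditions. The ordinary dosage expectation therefore holds, and the student's reading is correct.

To complete the analysis, she divides heterozygote pigment by homozygote pigment for the test line and obtains 0.5. Dividing by the corresponding control ratio, also 0.5, gives 1, which indicates little or no pairing-sensitive silencing. She reports this value with uncertainty from all four measurements, together with the pigment values themselves. She also gives control pigment divided by test pigment for each zygosity, since a fragment may repress equally in both.

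Her conclusion applies to adult eyes at this landing site. The fragment may behave differently at another position or at its native locus.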